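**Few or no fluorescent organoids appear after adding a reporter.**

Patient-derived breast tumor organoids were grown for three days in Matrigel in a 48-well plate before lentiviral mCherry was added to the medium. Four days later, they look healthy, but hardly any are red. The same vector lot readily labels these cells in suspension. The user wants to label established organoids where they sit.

Reseed in Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels. Successful suspension labeling points to the set Matrigel as the obstacle. Mix at 4 °C, seed shallowly, set for 5–10 minutes at 37 °C, and later add vector to the medium. Do not dismiss the blend because it contains Matrigel or because bulk alginate has fine pores, since neither predicts its performance. Expect most organoids to turn positive, though not necessarily in every cell. Evidence across reporters is limited, so confirm this beside a pure Matrigel well before scaling up.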